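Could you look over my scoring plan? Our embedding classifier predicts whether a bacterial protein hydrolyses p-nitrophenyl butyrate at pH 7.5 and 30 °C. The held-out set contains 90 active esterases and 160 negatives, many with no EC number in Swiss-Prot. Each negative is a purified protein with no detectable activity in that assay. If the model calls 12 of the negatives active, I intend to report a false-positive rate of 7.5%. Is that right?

Yes, that calculation fits your data. Extra care is needed when proteins count as negatives merely because a database lists no activity for them. In well-annotated microbial Swiss-Prot, only around 60% of such entries have support for a noncatalytic role, so they need grading by current annotations before positive calls are read as mistakes.

Your negatives were each purified and tested under the very condition that the model predicts. Their labels are measurements, and the missing EC numbers play no part in assigning them. Even if one acts on another substrate, calling it active in this assay is wrong.

The plan is the standard one:

1. Fix the decision threshold before looking at held-out predictions.
2. Count each assay-negative protein predicted active as a false positive.
3. Divide by all assay-negative proteins, which in your example gives 12/160, or 7.5%.
4. State the counts, substrate, pH, temperature and detection limit alongside the rate.

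Keep all 160 proteins in the denominator and score those 12 calls as errors.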